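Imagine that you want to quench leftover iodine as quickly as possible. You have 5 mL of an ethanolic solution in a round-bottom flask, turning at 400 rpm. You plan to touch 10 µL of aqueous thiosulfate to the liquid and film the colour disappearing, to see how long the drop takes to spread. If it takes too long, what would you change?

Most of you would turn up the stirrer, which overlooks a setting that can matter just as much. In such a flask of 70% ethanol at 400–800 rpm, letting a drop fall 3.5 cm mixes it about five to eight times faster than surface delivery. Doubling the speed buys three- to fivefold. At 200 rpm, the fall buys nothing.

Your mixture may respond differently, so clamp the pipette and time four quenches from the surface and four from 3.5 cm. If the improvement beats the scatter, feed from above. Otherwise, repeat at 800 rpm, and rely on stirring if height still fails.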